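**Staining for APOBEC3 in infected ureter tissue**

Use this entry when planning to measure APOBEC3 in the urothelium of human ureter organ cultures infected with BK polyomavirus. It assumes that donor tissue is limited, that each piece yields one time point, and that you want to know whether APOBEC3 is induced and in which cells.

1. **Schedule fixation for about day 21.** At day 14 the tissue looks thoroughly infected but shows almost no APOBEC3. A week later APOBEC3 is widespread, and infected cells remain numerous.
2. **Check the date on one donor.** Some cultures do not show extrusion, so compare infected and mock pieces at days 14 and 21, with a positive control. Retain day 21 if signal around extrusion sites surpasses both day 14 and mock.
3. **Co-label APOBEC3 with VP1 or large T antigen.** This shows where responding cells lie relative to infected ones.
4. **Find late foci.** Nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface mark the places where the response gathers.
5. **Score antigen-negative neighbours as well as infected cells.** They make up most of the responders. They may be sensing interferon from damaged cells nearby, or some may harbour an unseen infection themselves.
6. **Check the stage before reporting a negative.** Viral protein alone does not show that you waited long enough. If you find it without extrusion or APOBEC3, try fixing the next pieces later.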